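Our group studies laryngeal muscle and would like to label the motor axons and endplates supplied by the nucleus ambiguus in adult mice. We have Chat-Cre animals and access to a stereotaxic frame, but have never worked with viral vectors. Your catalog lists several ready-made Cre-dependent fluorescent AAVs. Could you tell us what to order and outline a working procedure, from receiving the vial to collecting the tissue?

Order AAV9-CAG-FLEX-tdTomato, or the closest equivalent, at about 10^13 vg/ml. The smallest vial is plenty, and tdTomato fills long axons well. Arrange animal and biosafety approval first.

- On arrival, store at −80 °C. At first use, thaw on ice and make 3 to 5 µl aliquots in low-binding tubes. Dilute working stock to about 1 to 2 × 10^12 vg/ml in sterile PBS, since concentrated AAV in this region can cause sudden toxicity two to three weeks later, even after a good recovery.
- Practice with fluorescent beads, using a nanoliter injector and glass pipette. Start about 7.0 mm behind bregma, 1.25 mm lateral and 4.7 mm below the brain surface. Most laryngeal motoneurons lie caudal to the compact formation.
- Under isoflurane with analgesia, inject 50 nl at each of three sites 0.3 mm apart rostrocaudally, at 20 to 50 nl/min. Wait ten minutes before withdrawing. Stay unilateral, and monitor breathing and weight daily until perfusion, with humane endpoints set beforehand.
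- After about four weeks, perfuse with 4% paraformaldehyde. Postfix the brainstem overnight, but the larynx for only about an hour, since overfixation increases muscle background.
- Stain muscle whole mounts or 40 µm longitudinal sections with anti-RFP and Alexa 488 α-bungarotoxin. The virus labels the nerve terminals, while bungarotoxin shows the endplates.

Pilot three mice plus a Cre-negative control for the full four weeks, checking placement with ChAT staining. The safe dose is uncertain, so lower it if mice decline late, and improve faint staining before raising it. If you don't need to establish the axons' origin, crossing Chat-Cre to Ai14 labels motor axons without surgery.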